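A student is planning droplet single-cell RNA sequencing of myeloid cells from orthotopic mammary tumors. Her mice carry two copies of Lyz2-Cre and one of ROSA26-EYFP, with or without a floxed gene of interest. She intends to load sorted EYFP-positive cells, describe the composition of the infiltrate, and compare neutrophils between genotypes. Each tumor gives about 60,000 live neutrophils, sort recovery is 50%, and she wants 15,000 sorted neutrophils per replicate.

**Question 1. Will her libraries represent the myeloid infiltrate?**

Probably not. Lyz2-Cre labeling can be much lower in tumors than in healthy blood or spleen, even with two Cre copies. She should provisionally expect EYFP in a fifth of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells. Neutrophils would therefore be underrepresented, and those captured might be atypical. To describe the whole infiltrate, she should sort by surface markers alone.

**Question 2. What should she measure first?**

These estimates have narrow support and laboratories disagree, so she needs a pilot in both genotypes at her intended endpoint. She should gate each population by surface markers, then score its EYFP-positive fraction against a Cre-negative tumor-bearing control.

Blood and lung should come from the same mice. Lung neutrophils should label better than tumor neutrophils, and almost complete alveolar macrophage labeling would confirm that the driver and reporter work.

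She should also sort positive and negative cells and test their DNA for recombination, since a dark cell may be unrecombined or merely dim. Her floxed gene needs its own assay because loci recombine at different rates.

**Question 3. How should she size and interpret the genotype comparison?**

Here she should compare EYFP-positive cells from mutants and controls matched for Cre and reporter copy number.

Yield per mouse = live target cells × labeled fraction × sort recovery.

This gives 60,000 × 0.2 × 0.5 = 6,000 neutrophils. Dividing 15,000 by 6,000 and rounding up gives three mice per replicate, to be revised after the pilot. Borrowing 0.7 from healthy blood would have suggested just one.

If neutrophil abundance changes in the mutants despite sparse labeling, better-targeted cells such as macrophages could be responsible. Depletion or adoptive transfer can test for that indirect effect.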